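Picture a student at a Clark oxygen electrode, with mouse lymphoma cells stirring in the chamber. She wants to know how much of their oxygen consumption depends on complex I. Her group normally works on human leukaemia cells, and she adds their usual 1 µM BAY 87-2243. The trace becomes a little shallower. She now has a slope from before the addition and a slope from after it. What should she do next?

She should titrate, because subtracting those slopes assumes complete blockade. This compound's required dose can rise around twentyfold between models, although few lines have been compared. Have her reach at least 20 µM and measure respiration uncoupled with optimized FCCP. She subtracts the rotenone/antimycin background from treated and vehicle rates, then picks the lowest dose at which their ratio approaches zero. Does that dose look suspiciously high? Its size cannot settle specificity. She must check whether it spares the growth of matched complex I knockouts supplied with pyruvate and uridine.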